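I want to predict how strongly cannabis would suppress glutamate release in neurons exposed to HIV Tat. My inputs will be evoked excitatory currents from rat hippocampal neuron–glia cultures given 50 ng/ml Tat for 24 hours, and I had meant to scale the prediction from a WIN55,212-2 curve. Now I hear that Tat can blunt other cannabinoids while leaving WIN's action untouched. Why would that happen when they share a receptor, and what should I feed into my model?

The effect is clearer than its cause. With at least one form of Tat, excitatory synapses in these cultures lose most of their THC response and need about four times as much 2-AG, while WIN's EC50 and maximum hold steady.

The likeliest reason is that WIN activates CB1 so effectively that it has receptors to spare, whereas weaker agonists need more of them. That account is incomplete, since simply losing receptors ought to shift the WIN curve too. Tat might instead change receptor coupling in a way that WIN escapes. Either way, scaling from WIN would overpredict THC's action, and there is no assurance that another high-efficacy agonist would do better.

Findings vary among laboratories, so measure the effect with your own Tat. In treated and control sister cultures, apply THC at 0.1–1 µM while stimulating at 0.1 Hz. Also compare 2-AG curves at 0.5 Hz, bracketing the expected EC50 values of about 0.4 µM in controls and 1.6 µM after Tat. These will show any loss of function, though not its molecular basis. Build your cannabis prediction on the THC responses measured in each group.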